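Can something matter even though omitting it changes little? Non-replicating HIV particles, when thoroughly opened, need the molecule IP6 to steady their cores and make DNA. Gently opened ones make DNA without added IP6, possibly because leftover membrane supports the core. The conditions of an assay can thus supply another way to its endpoint.

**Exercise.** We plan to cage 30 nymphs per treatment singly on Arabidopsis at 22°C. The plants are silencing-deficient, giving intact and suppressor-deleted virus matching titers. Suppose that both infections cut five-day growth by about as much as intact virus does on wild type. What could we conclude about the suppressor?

**Solution.** We are judging an omission by output alone, under special conditions that might maintain that output differently. The suppressor corresponds to IP6, the mutant host to gentle opening, and stunting to DNA yield.

The analogy can't tell us which treatment changes route. On limited evidence, it is the intact virus, which deters feeding on wild type but seems toxic on the mutant, where the deletion virus deters. We could wrongly call the suppressor inert and the host faithful.

Equal growth establishes neither claim. Include mocks and both viruses on both genotypes. Make 12-hour electrical feeding recordings from about 15 adults each, and move weighed nymphs to healthy wild type, comparing their growth with transferred mocks. Reduced ingestion plus recovery indicates deterrence, unreduced ingestion without recovery indicates toxicity, and other pairings remain ambiguous. Call the suppressor unnecessary as a trigger only if the deletion virus reproduces the mechanism of intact virus on wild type.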